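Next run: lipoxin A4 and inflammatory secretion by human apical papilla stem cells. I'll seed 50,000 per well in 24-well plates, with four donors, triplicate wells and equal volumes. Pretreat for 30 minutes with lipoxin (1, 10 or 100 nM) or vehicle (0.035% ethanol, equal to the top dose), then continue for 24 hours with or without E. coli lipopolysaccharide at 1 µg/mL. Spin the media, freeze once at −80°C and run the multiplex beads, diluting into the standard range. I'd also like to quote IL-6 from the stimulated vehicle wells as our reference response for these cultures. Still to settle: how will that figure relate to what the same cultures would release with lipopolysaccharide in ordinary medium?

The only difference between the stimulated vehicle wells and stimulation in ordinary medium is 0.035% ethanol, which is roughly 6 mM. Could that kill enough cells to lower IL-6? Killing cultured mesenchymal cells within a day generally takes ethanol in the percent range, some thirty or more times this level. Ethanol can also dampen lipopolysaccharide signalling without killing, but substantial effects usually need tens of millimolar, so any shift here should be small beside the variation between donors. Lipoxin toxicity cannot affect this figure because the vehicle wells contain none.

IL-6 from the stimulated vehicle wells should therefore be essentially what these cultures would release with lipopolysaccharide in ordinary medium, and I can quote it as our reference response. I'll correct for dilution, average the triplicates within each donor, and report the mean and spread of the four donors alongside their unstimulated values. The legend will specify 50,000 cells seeded, the medium volume, and 24 hours with 1 µg/mL lipopolysaccharide in 0.035% ethanol.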